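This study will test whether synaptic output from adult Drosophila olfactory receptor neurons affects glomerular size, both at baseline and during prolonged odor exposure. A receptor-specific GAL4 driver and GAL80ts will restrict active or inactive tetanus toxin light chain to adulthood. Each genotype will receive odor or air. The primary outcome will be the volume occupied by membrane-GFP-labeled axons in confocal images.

Labeled volume reflects the health of axons as well as their plasticity, and active toxin can compromise that health, most readily in young flies and at high expression. A week or more at 30°C would thus confound silencing with injury, even with inactive-toxin controls.

The primary analysis will therefore use only flies given the lowest induction found to block output. Our starting schedule will be 17°C through adult day eight, followed by four days at 27.5°C with odor or air, and then dissection. Because support for it comes from a single neuron class, we will pilot neighboring ages, temperatures and durations. A blinded observer will record beading, fragmentation and loss before segmentation. Damage will prompt an older starting age or reduced induction, and projection neuron imaging will verify the block.

Odor effects will be calculated as each volume divided by the median air-exposed volume for that genotype. Baseline effects will be tested on raw volumes. We will not draw conclusions about early adult plasticity, or assign effects specifically to acetylcholine, since neuropeptide release may also be blocked.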